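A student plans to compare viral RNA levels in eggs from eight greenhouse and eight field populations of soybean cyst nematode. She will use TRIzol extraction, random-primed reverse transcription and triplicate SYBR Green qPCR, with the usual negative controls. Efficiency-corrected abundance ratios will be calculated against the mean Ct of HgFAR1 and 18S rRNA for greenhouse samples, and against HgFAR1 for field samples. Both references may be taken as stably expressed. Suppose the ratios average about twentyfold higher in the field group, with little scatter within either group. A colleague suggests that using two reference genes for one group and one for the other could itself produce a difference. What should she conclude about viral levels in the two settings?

I start with what the ratio responds to, which is the distance between the viral Ct and the reference Ct. With near-perfect efficiency, it is two raised to the power of reference Ct minus viral Ct. An earlier reference therefore makes the same amount of virus look smaller.

Both references are stable, but that doesn't make them equally abundant. Random priming copies ribosomal RNA well, and 18S is vastly more plentiful than even a strongly expressed messenger. I would roughly expect it to cross threshold 8 to 12 cycles before HgFAR1. Averaging the two moves the greenhouse reference earlier by half that gap, while the field reference stays put.

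What would I see if viral levels were identical? Suppose, for illustration, that every sample gave 24 for virus, 21 for HgFAR1 and 12 for 18S. The greenhouse reference would be 16.5 and its ratio about 0.0055, while the field ratio would be 0.125. That is a 23-fold difference from arithmetic alone. A gap of only about 8.6 cycles yields twentyfold, and my rough range yields 16- to 64-fold, so the artefact could easily account for everything.

Efficiency correction won't remove this offset. Expressing each gene relative to a common calibrator sample could, but none is described. Nor does the tight scatter reassure me, since stable references would give almost the same bias in every population.

I think the colleague is right, and she cannot conclude that field populations carry more virus. The likeliest reading is that most or all of the twentyfold difference comes from normalisation. She should recalculate both groups against HgFAR1 alone, which needs no new measurements, or measure 18S in the field samples and use both references throughout. I would expect broadly similar levels afterwards, although only that recalculation can show whether a real difference remains in either direction.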